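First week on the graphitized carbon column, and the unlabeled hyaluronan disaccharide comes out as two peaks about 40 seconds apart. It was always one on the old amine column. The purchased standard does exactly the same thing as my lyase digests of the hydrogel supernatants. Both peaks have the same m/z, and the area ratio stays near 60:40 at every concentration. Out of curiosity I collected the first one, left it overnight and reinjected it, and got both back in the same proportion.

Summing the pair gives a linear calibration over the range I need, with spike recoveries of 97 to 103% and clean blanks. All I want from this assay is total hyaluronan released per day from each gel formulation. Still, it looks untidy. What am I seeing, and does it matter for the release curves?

You're seeing the alpha and beta anomers of the disaccharide, and it doesn't matter for your release curves. Keep summing the two peaks.

The unlabeled sugar has a free reducing end, which opens and recloses in solution to give an equilibrium mixture of two forms. Graphitized carbon is sensitive enough to shape to separate them, whereas the basic surface of an amine column speeds their interconversion so that they travel as one peak. Your reinjection was the classic test: one isolated form returned to the same mixture overnight, which an impurity wouldn't do. The identical m/z, constant ratio and matching standard all agree.

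Your linearity, recoveries and blanks show that the sum measures what you need. Set one integration window or peak group across the pair and apply it to standards and samples alike. Glance at the integration in your weakest samples, where software can miss the smaller peak and make a result about 40% low, and base your quantitation limit on still measuring both. For the methods section, "The disaccharide eluted as two anomers, whose areas were summed" is enough.

If you ever need a single peak, a warmer column can bring the pair together by speeding interconversion, and borohydride reduction removes the anomers altogether. Either would mean rechecking a method that already works, so I'd leave it alone and run the formulations.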